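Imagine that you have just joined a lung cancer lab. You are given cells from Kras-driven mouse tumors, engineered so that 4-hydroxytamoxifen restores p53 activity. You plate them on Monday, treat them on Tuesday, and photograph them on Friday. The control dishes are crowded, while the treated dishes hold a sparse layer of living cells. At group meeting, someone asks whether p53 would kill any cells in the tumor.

Your photographs can't settle that, because how you grow these cells can decide whether they die. On plastic, they may only stop dividing. Inside Matrigel, they can also undergo apoptosis, which is what happens in the mouse. We don't know the mechanism, the support comes from a single model, and other labs get mixed results. So test both formats yourself, and make 3D your main measure of death.

Here is how. Embed several independent lines in Matrigel and medium, three to two, and plate monolayers too. Give them two days, then add 100 nanomolar drug or vehicle daily, including cells without the switch. At 72 hours, stain live cells with calcein AM and dead ones with ethidium homodimer, right in the gel. Focus through it, and divide dead by live plus dead. In sister wells, measure cleaved caspase-3 for apoptosis and EdU for proliferation.

Did both death and caspase rise above vehicle, even outside large colony centers? Then you have apoptosis, however healthy Friday's dishes looked. Report the two formats together.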